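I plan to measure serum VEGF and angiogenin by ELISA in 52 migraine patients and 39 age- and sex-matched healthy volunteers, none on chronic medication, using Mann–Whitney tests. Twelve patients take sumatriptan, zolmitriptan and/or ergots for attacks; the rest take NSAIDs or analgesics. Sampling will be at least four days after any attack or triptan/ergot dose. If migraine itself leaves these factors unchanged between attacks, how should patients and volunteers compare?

Let's set the 96-hour gap beside the lifetimes of the drugs, since triptans and ergots act on vessels and might plausibly shift these factors. Sumatriptan and zolmitriptan have half-lives of roughly two to three hours, so we have waited over 30 half-lives and essentially nothing remains. Ergots have slower terminal phases and can constrict vessels for a day or two, but little effect should persist at four days with occasional use.

Could a protein response outlast the drug? Circulating VEGF and angiogenin turn over on a scale of hours or so, so a brief change in production should have faded. Platelets, which supply much of serum VEGF during clotting, last about eight to ten days and could carry a longer memory. However, only 12 of our 52 patients take these drugs. Even a persistent 20% shift in all twelve would move the group average by roughly 5%, which is small beside the severalfold spread of serum VEGF among healthy people.

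We should also consider the other forty patients, because the four-day rule doesn't explicitly cover NSAIDs. They take them for attacks, though, so the same gap should largely apply, and most will have cleared. Aspirin inhibits platelet cyclooxygenase for longer, but thrombin generated in a clotting tube still drives granule release. We would need a large effect in many patients to separate the groups, and occasional dosing is unlikely to provide it.

If migraine leaves these factors unchanged between attacks, we should therefore see similar VEGF and angiogenin concentrations in patients and volunteers, with broadly overlapping distributions and most likely nonsignificant Mann–Whitney tests. With the same clotting time and processing for both groups, the four-day interval is adequate, and the twelve triptan or ergot users can stay in the analysis.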